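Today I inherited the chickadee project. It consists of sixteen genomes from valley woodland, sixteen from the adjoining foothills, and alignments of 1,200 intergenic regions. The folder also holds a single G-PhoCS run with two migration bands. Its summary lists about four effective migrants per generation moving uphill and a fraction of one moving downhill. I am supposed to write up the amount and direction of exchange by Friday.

Sequences from populations that interbreed almost freely hold little information about which way their ancestors moved. That is probably why G-PhoCS runs can contradict each other once Nm passes about 1. Four is in that territory, so a fresh seed might favour downhill movement, and I have no correction factor to apply.

I will start three new chains tonight with distinct seeds. For each, uphill Nm is M(valley to foothills) × θ(foothills) / 4, and downhill Nm uses the opposite rate and the valley's θ. Every chain gets its own table row. If I quote the highest value, I must label it a maximum, since it leans upward. I will also check whether FST is close to zero.

Even agreement would leave work to do. The boundary comes from a narrow set of conditions, so I need simulations with our sizes, split time and sampling, covering one-way and equal exchange from Nm = 0.01 to 10. Repeated fits must find true directions without inventing false ones.

Until both checks pass, my draft will say that exchange is high and its direction unknown.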